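# Identifying the bound residue in 14-3-3 peptide fusions

## When the linker takes the groove

When a peptide is fused to the C-terminus of 14-3-3σ through a short glycine-serine linker and co-expressed with protein kinase A (PKA) in E. coli, the linker can occupy a neighboring dimer's binding groove, running backwards. An apparently phosphorylated linker serine then sits in the phosphate pocket. Copying a known complex gets both the direction and the residue wrong. This rests on a single low-resolution structure, with the direction traceable in one chain, so treat it as a possibility.

Abundant PKA may phosphorylate a linker serine whose arginines lie downstream, creating a site that looks normal when read backwards. That explanation has not been shown. The apparent phosphate could instead be sulfate from the crystallization solution, beside an unphosphorylated linker held by crystal packing.

## Counting from the conserved tryptophan

Tracing from the folded domain is a workable way to assign the residue under either explanation. Treat each groove separately, because some may hold only sulfate. Include symmetry mates, since tails often bind a neighboring dimer.

Number the conserved C-terminal tryptophan as zero. This design puts the intended phosphoserine at position ten and the suspect linker serine at five. A residue at position n can lie at most 3.8 × n Å from the tryptophan, measured between alpha carbons. A long distance excludes early residues, but a short one alone cannot exclude a later residue on a looping tether.

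Where the density is poor, refine each candidate identically in both directions and compare omit maps.

## Checking the register

Trace the tail in a map calculated without peptide. If the intended residue binds forwards, keep it. Otherwise, locate phosphates by mass spectrometry. If the intended site lacks phosphate, first improve its phosphorylation. If the linker carries phosphate, try replacing its serines; if not, retrace and try sulfate-free crystallization. If you cannot check, report the assignment as ambiguous.

## Where normal binding holds

Other peptides can bind normally with the same linker and PKA co-expression, so downstream arginines alone do not predict trouble. The intended motif remains the right first hypothesis, and a map that clearly resolves its side chains settles the matter. Whether this reversed linker binding occurs in solution, with other kinases or with other 14-3-3 isoforms is not established.

## Choosing a linker

Removing linker serines is untested and may not restore normal binding, but it costs almost nothing in a new construct. Keep an existing fusion whose tail traces correctly. In new ones, keep the spacing and the native threonine after the tryptophan, and use glycine or alanine in place of linker serines.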